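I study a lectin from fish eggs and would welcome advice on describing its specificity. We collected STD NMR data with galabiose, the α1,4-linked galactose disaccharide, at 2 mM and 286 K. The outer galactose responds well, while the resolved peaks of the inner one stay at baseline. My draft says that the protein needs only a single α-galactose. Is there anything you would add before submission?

The customary approach equates the responding residues with the required ones, but it mistakes a map of proton proximity for a test of necessity. Your inner galactose might hold on through hydroxyl groups, whose protons exchange away in D2O, or through a patch whose resonances overlap. Even a blank at the linkage proton does not exclude it. This is a known possibility, though too little has been tested to call it common.

I would add methyl α-galactoside and α1,3-galactobiose. Measure each at 2 mM and 286 K alongside fresh galabiose, with equal protein concentrations and 2 s saturation. If you mix the disaccharides to get an internal control, rerun a silent isomer separately, because galabiose could be displacing it.

Your sentence stands if the methyl glycoside binds, and an inactive isomer would then point to steric hindrance. If both disaccharides bind without the glycoside doing so, a second sugar probably helps in either linkage. If galabiose alone binds, provisionally include the inner galactose and α1,4 linkage in the motif. Describe failures as "no detectable binding at 2 mM", and verify them with an independent affinity assay.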